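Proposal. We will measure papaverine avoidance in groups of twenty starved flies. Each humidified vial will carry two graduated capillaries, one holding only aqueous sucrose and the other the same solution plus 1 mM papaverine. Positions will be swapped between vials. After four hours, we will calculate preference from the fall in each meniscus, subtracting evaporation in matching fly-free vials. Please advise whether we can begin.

Review. With any choice assay, I ask whether the compound could alter the record of feeding independently of feeding itself. Papaverine invites the question because it makes indigo carmine progressively harder to see. In assays scored by gut colour, that can conceal papaverine meals, overstating avoidance and understating participation. Those assays must keep sulforhodamine B in the papaverine food and the blue dye in plain sucrose.

That error needs a dye whose visibility decides whether a meal is counted. Your solutions contain none, and liquid drunk from a capillary lowers the meniscus regardless of how it looks inside the fly. Your blanks cover evaporation, and exchanging positions balances side preference. Go ahead as proposed, calculating the index from the corrected volumes.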